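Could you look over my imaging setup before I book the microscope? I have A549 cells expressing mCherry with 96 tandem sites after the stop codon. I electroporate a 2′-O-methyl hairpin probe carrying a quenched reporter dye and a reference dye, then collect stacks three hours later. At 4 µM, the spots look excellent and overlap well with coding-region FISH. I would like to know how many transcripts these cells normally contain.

Loading generously and validating by FISH is customary, but both channels would share any extra RNA the probe causes. At 4 µM, these beacons can increase mRNA and protein in some lines.

Try doses spanning 0.05-5 µM and find where the fraction of FISH spots detected stops improving. Separately, run quantitative RT-PCR and mCherry cytometry at 3 and 24 hours against cells pulsed without probe. Take your counts at the lowest plateau dose that leaves both unchanged. Start around 0.4-0.8 µM, although that range is only a guess for A549.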